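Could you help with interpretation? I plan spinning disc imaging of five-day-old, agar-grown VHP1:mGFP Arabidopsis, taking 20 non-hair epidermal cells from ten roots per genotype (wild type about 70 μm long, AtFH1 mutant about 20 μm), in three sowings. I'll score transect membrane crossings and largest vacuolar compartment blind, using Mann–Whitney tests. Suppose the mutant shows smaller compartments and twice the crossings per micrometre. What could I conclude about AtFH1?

Let's start with what the microscope sees. VHP1:mGFP outlines the tonoplast, so our scores respond to how divided or folded the vacuole is, and to the space it occupies. Short, young root cells normally contain small, convoluted vacuoles, which expand into a large central compartment as the cells elongate.

Now suppose AtFH1 has no direct role in vacuole shape. Comparing 20 μm cells with 70 μm cells, we would still expect smaller compartments and more crossings per micrometre. Even one simple vacuole, crossed twice along the cell's length, gives 0.10 crossings per micrometre in the short cell and about 0.03 in the long one. Transverse lines avoid that arithmetic but retain the developmental difference. A 3.5-fold length mismatch could readily explain our whole twofold effect, and repeated sowings would reproduce it.

We could therefore conclude only that the sampled cells differ, most likely because of size or stage, without showing that AtFH1 controls vacuole morphology. We should image both genotypes along the root, compare cells of overlapping lengths at matched developmental stages, and treat the root as the unit. If the difference persists, it supports a vacuolar role. If both genotypes follow one curve against length, we have a growth or sampling difference.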